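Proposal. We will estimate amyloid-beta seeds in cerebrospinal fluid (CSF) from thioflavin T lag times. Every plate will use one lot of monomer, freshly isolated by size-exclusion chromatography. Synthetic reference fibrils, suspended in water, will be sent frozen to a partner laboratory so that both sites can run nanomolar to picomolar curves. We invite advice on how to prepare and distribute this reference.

Review. Aggregates in the starting monomer are the customary objection, and the chromatography answers it. My concern is that a calibrant defined by mass will undergo processing before being used to define a rate. Particles can break, clump or dissolve with no change in total protein, so two sites may hold equal amounts with unequal activity.

Recombinant alpha-synuclein shows that the change need not be a loss. Its fibrils, snap-frozen after dilution in water, can give markedly shorter lags after one cycle and shorter still after five, especially at low concentration, possibly because they fragment. Dilutions in CSF show no obvious change. For amyloid-beta this is only a suspicion, but if it holds, a partner using frozen water dilutions would report less seed than a site making them fresh.

The proposal should specify single-use aliquots of concentrate, frozen identically for both sites and diluted on the day into seed-negative CSF. Add a pilot in which complete series, in water and in CSF, receive zero, one or five cycles by the intended shipping method. Run these together, with replicates and unseeded controls, on three independent occasions. Judge them by lags and slopes, since seeds' own fluorescence can fall while their activity rises.

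CSF itself can either accelerate or inhibit alpha-synuclein assays in different laboratories. Each site should therefore spike a fixed amyloid-beta dose into several donors' negative CSF alongside water, and treat estimates across donors as approximate.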